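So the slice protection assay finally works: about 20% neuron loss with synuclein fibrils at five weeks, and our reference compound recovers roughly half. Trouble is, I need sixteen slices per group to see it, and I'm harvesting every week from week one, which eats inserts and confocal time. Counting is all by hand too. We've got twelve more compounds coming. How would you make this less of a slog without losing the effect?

Drop the weekly harvests and fix everything at week five. The time course has done its job, and if you have been harvesting equally each week, this cuts inserts and imaging by about 80%. Keep a few extra slices for one seeding check at week two or three, and freeze spent medium weekly so you can measure neurofilament light later if timing matters.

Keep the sixteen slices per group for now. Half of a 20% loss is only ten percentage points, so smaller groups would miss real hits. Instead, test the twelve compounds in three runs of four, each at one well-tolerated concentration chosen from existing data or a short toxicity test. Share the unseeded, fibril-plus-vehicle and reference controls within each run, and raise the vehicle group to about 24 to 32 because every comparison depends on it. At four slices per insert, that is about 30 inserts per run. Spread each animal across treatments and account for animal and insert in the analysis, since slices sharing a well aren't independent. Check your existing data for that clustering before packing more slices onto each insert.

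Next, automate the counting. Take short stacks at 20x with fixed settings, region and depth, using saved stage positions, and segment NeuN-positive nuclei with Cellpose or StarDist. Tune it on a few images, then run it blind on an experiment you have already counted by hand. If it recovers both the loss and the rescue with similar scatter, lock the settings and just spot-check about one image in ten. Fixed slices keep for weeks in PBS with azide at 4 degrees, so you can batch staining and confocal sessions.

Advance anything that approaches the reference, and save dose responses for an independent repeat of the best two or three. If neurofilament light separates your three controls as well as counting does, later rounds could use it to decide what gets imaged. Above all, reserve enough of your current fibril batch for all the runs, because a weaker batch could erase your window.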